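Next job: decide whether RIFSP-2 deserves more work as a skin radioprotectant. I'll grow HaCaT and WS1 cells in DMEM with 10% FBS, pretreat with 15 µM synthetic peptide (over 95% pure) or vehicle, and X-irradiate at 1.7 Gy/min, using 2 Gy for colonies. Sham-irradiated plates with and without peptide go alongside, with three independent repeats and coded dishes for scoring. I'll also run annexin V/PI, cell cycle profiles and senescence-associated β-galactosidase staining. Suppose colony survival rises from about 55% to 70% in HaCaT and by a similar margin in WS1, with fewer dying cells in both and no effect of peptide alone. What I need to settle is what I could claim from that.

From the cell's side, the experiment consists of a period in peptide, a short trip out of the incubator, about 70 seconds of irradiation, and then hours of repair and days of division. The trip brings some cooling and pH drift, but vehicle and sham plates experience these too. Such a brief, shared disturbance is unlikely to produce a 15-point survival difference.

The peptide meanwhile sits in 10% serum, where proteases may shorten its life. Degradation would mainly weaken an effect, and one has been seen in both cell types. The effective exposure may be below the nominal 15 µM, and a fragment could be the active species, but neither possibility undoes the protection.

Pretreatment could also slow the cells or shift them into a more resistant cycle phase before the beam arrives. A substantial redistribution would be needed, and the lack of any effect of peptide alone, including on the cycle profiles, argues against it. Nor is delayed death a likely explanation. Annexin V/PI alone gives only a snapshot, but a cell scored as a colony has completed roughly six divisions or more. Normalising each arm to its own sham plates also accounts for differences in attachment and plating efficiency.

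Provided the difference holds across the three repeats, the supportable claim is that pretreatment with 15 µM RIFSP-2 protects cultured HaCaT keratinocytes and WS1 fibroblasts against 2 Gy of X-rays. Clonogenic survival rises by about 15 percentage points, which in HaCaT cuts the loss of colony-forming cells from 45% to 30%, with less cell death and no detectable effect of peptide alone. That justifies more work. It does not yet establish a mechanism, benefit after exposure or protection of intact skin. The next steps are full survival curves for a dose-modifying factor, a scrambled peptide control, and primary keratinocytes or a skin model.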